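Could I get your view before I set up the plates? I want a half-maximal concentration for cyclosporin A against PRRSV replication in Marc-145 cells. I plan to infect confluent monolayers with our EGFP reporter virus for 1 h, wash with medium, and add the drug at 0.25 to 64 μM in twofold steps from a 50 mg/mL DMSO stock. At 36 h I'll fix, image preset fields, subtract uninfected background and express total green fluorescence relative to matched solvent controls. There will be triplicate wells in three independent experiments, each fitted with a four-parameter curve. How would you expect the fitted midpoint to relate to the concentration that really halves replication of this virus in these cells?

Let's start with what makes a well green. EGFP accumulates as the virus replicates, expresses its genes and spreads, so at 36 h we are summing those processes. Because we add the drug after the infection hour, every well starts with the same inoculum, and a fall in signal should mainly reflect inhibition after entry.

Could we be losing fluorescence because cyclosporin A harms the cells? That is plausible at 32 to 64 μM, where solubility also becomes doubtful. To move the midpoint much, though, we would need substantial damage across the falling part of the curve. Cyclophilin-dependent antiviral effects generally appear at roughly low micromolar concentrations, which confluent Marc-145 cells should tolerate for 36 h, and slowed division matters little in a full monolayer. Toxicity at the top would therefore mostly affect wells that are already dark. A parallel uninfected viability plate would document that separation. As for solvent, our stock is about 42 mM, so we reach only about 0.15% DMSO, and the controls match it.

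Next, could the signal saturate? If the controls had run out of cells to infect long before fixation, partly inhibited wells could catch up and push our midpoint higher. That would take a heavy inoculum. With a modest one, 36 h allows only a few rounds of replication, and total intensity also registers reduced expression per cell, provided we keep the camera in range.

So we should expect the fitted midpoint to be a good estimate of the concentration that halves replication under these conditions, probably a few micromolar as a rough guess, with no important shift from toxicity. We can set up the plates as planned.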